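A crop scientist might reasonably expect both sides of a wheat leaf to give the same optical estimate of its water. On some indices the underside reads wetter, probably because anatomy or dry matter also shapes the reflected light. More generally, a reading with two contributors cannot be credited to just one.

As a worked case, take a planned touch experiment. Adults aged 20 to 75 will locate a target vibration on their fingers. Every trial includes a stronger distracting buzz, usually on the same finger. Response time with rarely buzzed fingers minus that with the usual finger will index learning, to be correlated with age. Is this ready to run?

This index may have a second contributor as well, which would favour anyone who has more of it. Susceptibility to the buzz corresponds to leaf anatomy: if older people are disrupted more, they have more to suppress, and a decline in learning could be hidden.

Visual suppression scores partly measure attentional capture, and the plan needs a way to check whether tactile ones do. Add buzz-free trials, and define capture as rare-finger minus buzz-free time. Compute the two scores from separate trials, plot them together, and report the age correlation with and without adjustment for capture. Because a few extreme participants can inflate reliability, also commit to re-estimating it without bivariate outliers.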